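How long must nothing happen before we decide that nothing will? Scrapie-infected brain slices from ordinary mice keep their neurons for months before degenerating. An endpoint based on faster slices, which overproduce prion protein, finds no damage for a drug to prevent. Any deadline suited to quick cases can make slow ones seem incapable of changing.

**Worked case**

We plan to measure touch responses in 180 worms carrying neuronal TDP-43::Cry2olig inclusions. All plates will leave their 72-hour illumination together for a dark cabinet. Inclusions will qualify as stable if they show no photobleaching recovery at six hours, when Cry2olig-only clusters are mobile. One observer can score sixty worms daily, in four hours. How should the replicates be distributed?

Here the faster control sets the deadline for stability, so slower reversal would escape notice. Cry2olig-only clusters correspond to the overproducing slices, and TDP-43 inclusions to the ordinary ones. Scoring over three days could pool worms that have inclusions with worms that have lost them, blurring any effect.

Despite their immobility at six hours, these inclusions can dissolve at approximately twelve, with a mainly nuclear pattern eventually returning. Evidence from other laboratories is mixed, so first count inclusions in separate cohorts after 0, 1, 6, 12, 16 and 24 dark hours. Then stagger three inductions so that each ends on its own scoring morning. Keep each session within the measured lifetime, provisionally six hours, and image siblings every day.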